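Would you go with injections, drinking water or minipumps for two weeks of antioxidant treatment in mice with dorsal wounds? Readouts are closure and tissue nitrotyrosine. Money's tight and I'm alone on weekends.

I'd use drinking water, provided the compound is soluble, stable and orally absorbed. It's cheap, needs no weekend injections, and avoids scruffing mice across their wounds. It also spreads out exposure, so nitrotyrosine depends less on time since the last dose.

Measure intake for a few days first, expecting about 3 to 5 mL per mouse daily. For a 25 g mouse drinking 4 mL, 100 mg/kg/day works out to about 0.6 mg/mL. If it's tempol, 1 to 2 mM is usual. Start three days before wounding, unless you're testing treatment after injury, and change light-protected bottles Monday, Wednesday and Friday if stability allows. Weigh bottles and mice, since taste and surgery can both reduce drinking.

If oral dosing won't work, injections are the cheap fallback, but you can't skip weekends, and once daily may not cover a short-lived drug. If you inject tempol, collect treated and vehicle skin about 30 minutes after the last dose, since nitrotyrosine can rebound by the next day even when the drug is helping. For other compounds, pilot the interval. Minipumps give the steadiest exposure, but they're expensive and a dorsal pocket can disturb healing, so I'd reserve them for a drug that needs infusion and implant them intraperitoneally.

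Wound on a Monday and photograph with a ruler on days 0, 2, 4, 7, 9, 11 and 14, leaving only welfare checks for weekends. Collect a subset for nitrotyrosine on the morning of day 4 or 7, because the signal may have faded by closure.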